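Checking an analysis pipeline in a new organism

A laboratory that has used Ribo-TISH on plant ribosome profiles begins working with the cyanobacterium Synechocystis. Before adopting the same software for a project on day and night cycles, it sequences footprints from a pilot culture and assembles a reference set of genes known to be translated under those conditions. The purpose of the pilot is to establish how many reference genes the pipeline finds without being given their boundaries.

Define a match as at least 70% reciprocal overlap before counting anything. The region shared by a gene and a single prediction on the same strand must make up 70% or more of each. For BED files of coding regions, use:

`bedtools intersect -u -s -f 0.7 -r -a reference.bed -b orfs.bed | wc -l`

Sensitivity is this count divided by the size of the reference set. The `-f` option excludes predictions that are too short, and `-r` excludes those that are too long.

Length matters because some software developed for eukaryotes tends to report small ORFs nested in bacterial genes, perhaps partly because bacterial footprints have weak triplet periodicity. Such ORFs satisfy a simple overlap test. When in frame, they also satisfy a stop codon test. A pipeline can therefore appear to find most genes while reconstructing few.

To detect this, repeat the calculation at 1% and 90%, and report all three results. A flat series suggests sound lengths. A sharp decline calls for browser inspection of the genes that pass only at 1%. The middle threshold is a working convention, and passing it does not establish the exact start codon.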